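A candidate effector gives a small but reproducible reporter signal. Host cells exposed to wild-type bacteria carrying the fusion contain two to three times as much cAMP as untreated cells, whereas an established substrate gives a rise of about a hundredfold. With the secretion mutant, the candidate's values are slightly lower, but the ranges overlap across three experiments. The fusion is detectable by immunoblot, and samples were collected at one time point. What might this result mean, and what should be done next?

This is most likely background, since the signal does not clearly depend on secretion. Bacteria alone can raise host cAMP, and leaked fusion can meet calmodulin. Weak translocation remains possible.

1. Compare the fusion with CyaA alone and an unrelated cytoplasmic fusion, in both strains. These are better baselines than untreated cells.
2. Sample at three times, such as 1, 4 and 8 hours, and two multiplicities. Lyse directly in 0.1 M HCl and compare ratios of wild type to mutant within each experiment.
3. Confirm that bacterial lysate has calmodulin-dependent cyclase activity.
4. If this is a type IV system, also test CyaA on the other end. The signal is usually C-terminal, but the reporter can hinder delivery from either end, even when the fusion is well expressed.

A consistent gap that exceeds the controls in either orientation would support delivery, which is worth confirming with split luciferase. Otherwise, report translocation as not detected, stating the orientations and times tested.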